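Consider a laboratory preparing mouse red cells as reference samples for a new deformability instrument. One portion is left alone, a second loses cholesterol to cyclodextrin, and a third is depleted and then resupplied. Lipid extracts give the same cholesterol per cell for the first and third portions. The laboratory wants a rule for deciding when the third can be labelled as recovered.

Count cholesterol domains by position on live cells, using mCherry-D4 labelling and confocal imaging at matched temperature and spreading.

To see why, write total cholesterol as T = R + C + U, the amounts in rim domains, central domains and elsewhere. Extraction measures only T. Resupplied cholesterol can enter C and U, restoring T while R stays near zero and filtration stays poor.

Therefore, also require domains per face and rim fraction (rim count divided by total count) to match untreated cells within replicate variation. Evidence is sparse, so verify that untreated mouse cells show rim domains.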